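A biochemist would naturally assume that a protein complex is unaltered if isolating one subunit recovers the usual amount of its partner. Yet the kinase Akt binds so few of its target complexes that a large change in those vanishes among the rest.

In yeast, conversely, a minority shows through. Doubtful entries in a catalogue of unstable transcripts, possibly misclassified, add a mild dip to the average DNA packaging profile. Both measurements spread one subgroup's behaviour thinly over everyone.

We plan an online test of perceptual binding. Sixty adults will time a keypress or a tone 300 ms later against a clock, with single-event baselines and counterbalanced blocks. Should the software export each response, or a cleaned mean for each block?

A block mean likewise merges possibly unlike responses, making a rare large departure look slight and widespread. The subgroup here consists of reports of the wrong event. At a rate of 5%, they draw each mean inward by about 0.05 × 300, or 15 ms, and could be mistaken for binding.

Export each response, since corrected means cannot tell the two apart. The subgroup cannot be physically isolated as complexes can, and trimming may both miss errors and remove real, intermittent binding. Instead, model each person's reports as a mixture of their baseline action and tone distributions, with one shared error probability. Compare its AIC with those of null and causal-inference models before calling any shift perceptual.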